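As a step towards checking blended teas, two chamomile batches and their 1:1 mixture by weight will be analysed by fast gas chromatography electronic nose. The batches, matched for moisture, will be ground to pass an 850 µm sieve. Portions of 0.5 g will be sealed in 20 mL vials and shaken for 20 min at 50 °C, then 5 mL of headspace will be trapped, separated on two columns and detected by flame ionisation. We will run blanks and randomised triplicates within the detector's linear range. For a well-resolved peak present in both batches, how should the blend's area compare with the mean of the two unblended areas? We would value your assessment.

Let's start with what is in the blend vial: 0.25 g of each batch, and so the mean amount of each volatile. Total mass, headspace volume, moisture and temperature all match, and the detector's response to a given compound cancels.

Could twenty minutes be too short for equilibrium? It could, but each particle releases volatiles for the same time whether blended or not. Half as much of each powder contributes about half its signal, so incomplete release largely cancels. Timing would have to differ systematically between vials, which fixed incubation and randomisation make unlikely.

What might not cancel is retention by the powder. If one batch holds a compound more strongly, it can take up vapour released by the other, pulling the blend towards its own area. Suppose, as a rough illustration, that the areas are 100 and 200 and the second batch retains the compound 20% more strongly. At equilibrium we would get about 155 rather than 150, a difference of only 3%. We need large differences in both retention and area to matter, and that is unlikely for two similarly ground, moisture-matched chamomiles.

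We should therefore expect the blend's area to equal the arithmetic mean of the two unblended areas, within ordinary replicate scatter. This applies to raw areas, before any normalisation to total signal.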